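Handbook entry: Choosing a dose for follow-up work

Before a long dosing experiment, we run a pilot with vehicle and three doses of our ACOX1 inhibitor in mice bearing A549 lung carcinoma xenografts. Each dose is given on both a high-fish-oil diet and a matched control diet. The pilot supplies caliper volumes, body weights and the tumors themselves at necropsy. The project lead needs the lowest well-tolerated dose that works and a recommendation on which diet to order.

The pairing of fish oil with ACOX1 inhibition changes how this pilot must be read. Such tumors can lose cancer cells yet stay as large as controls, seemingly padded by fluid, necrosis and maybe stroma. Choosing by size could mean rejecting a useful dose or ordering the wrong diet.

1. Name viable cancer burden as the deciding endpoint in advance, so that results cannot steer the choice. Calipers still serve for randomization, growth curves and welfare limits.
2. End every arm after the same dosing period, so that timing cannot mimic a dose effect.
3. Photograph, weigh, halve, drain and reweigh all tumors identically. Record the drop as fluid, which would otherwise count as cancer.
4. Fix and paraffin-embed complete cross-sections gently, then cut at least three evenly spaced levels, because damage is patchy.
5. Stain for pan-keratin, vimentin and nuclei, with adjacent H&E, to distinguish cancer, stroma and necrosis. Use a human-specific marker if keratin is lost.
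6. Scan sections edge to edge and score only keratin-positive cells with intact nuclei outside necrosis. This matters most, since both handpicked fields and stained debris inflate survival. Exclude skin and tally vimentin-positive, keratin-negative stroma separately.
7. Score blind with fixed thresholds and check against manual outlines in every arm, so that scoring errors favor no dose. Log tissue loss, because fragile specimens may have responded best.
8. Calculate each mouse's burden as (viable cancer area ÷ total tissue area) × drained weight, and report both terms. Keep necrosis and stroma in the denominator because they were weighed, and omit tears and drained cavities.
9. Compare each dose with vehicle on the same diet, and test the diet-by-drug interaction on log burden. Recommend the diet and lowest tolerated dose that meet the project's target reduction.
10. See whether composition explains any disagreement with size, because this bias is not well established. If composition matches across arms, size and weight will do.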